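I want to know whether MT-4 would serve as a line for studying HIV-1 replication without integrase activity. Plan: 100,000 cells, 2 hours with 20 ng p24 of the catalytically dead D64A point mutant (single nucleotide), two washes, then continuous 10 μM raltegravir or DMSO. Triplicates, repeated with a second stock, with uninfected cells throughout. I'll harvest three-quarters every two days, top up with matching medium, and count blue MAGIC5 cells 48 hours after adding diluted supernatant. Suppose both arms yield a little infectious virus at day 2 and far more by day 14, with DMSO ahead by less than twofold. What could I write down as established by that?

Let's imagine we write "replicates without integrase activity" and turn out to be wrong. What would uninfected cells and a second stock have missed? The obvious candidate is reversion, since one base separates D64A from active enzyme and reverse transcription is error-prone. Revertants could well arise in two weeks.

But to fool us, they must explain both arms. At 10 μM, replenished at every harvest, raltegravir is far above the concentration that blocks wild-type integration. Revertant-driven growth should therefore put DMSO ahead by orders of magnitude, and we see less than twofold. We would need reversion plus strong resistance, at nearly the same pace across cultures and stocks, which is very unlikely.

Could we be counting leftover inoculum? Six fourfold dilutions before day 14 reduce it about 4,000-fold, yet the titre rises. MAGIC5 cells may undercount integrase-dead virus, but that cannot create an increase.

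We can write that MT-4 supports productive, spreading replication of this HIV-1 mutant without integrase catalytic activity, making it a suitable line under these conditions. The small DMSO lead doesn't establish residual activity. We haven't shown that the integrase protein is dispensable, that all viral DNA stays unintegrated, or that other T cells behave like this HTLV-1-transformed line.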